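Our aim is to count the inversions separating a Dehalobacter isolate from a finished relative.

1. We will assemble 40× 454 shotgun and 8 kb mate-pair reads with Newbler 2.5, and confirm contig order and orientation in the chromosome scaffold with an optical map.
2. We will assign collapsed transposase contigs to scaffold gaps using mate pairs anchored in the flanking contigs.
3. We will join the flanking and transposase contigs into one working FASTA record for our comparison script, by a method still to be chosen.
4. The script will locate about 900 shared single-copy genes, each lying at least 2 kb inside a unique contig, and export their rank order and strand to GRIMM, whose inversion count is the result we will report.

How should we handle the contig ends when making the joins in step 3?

GRIMM will receive only the order and strand of about 900 genes, so I am looking for any way that the treatment of a contig end could change either one. Newbler contigs can overlap slightly at repeat boundaries or stop short of one another. Joining them directly might therefore duplicate or omit tens of bases, perhaps a few hundred given the length of 454 reads. That could break a transposase reading frame, which would matter in a finished genome. Here, every marker lies at least 2 kb inside a unique contig, well beyond the likely damage. Its coordinate would shift, but its rank and strand would stay the same.

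Could a join create a false marker? A short duplicated end would not reach any of the chosen genes, and repeated copies of a transposase are not in the single-copy set. Even putting the wrong transposase in a gap, or inserting it backwards, should leave the exported list unchanged.

A reversed or misplaced unique contig would change the count, and repeats are plausible sites for both assembly errors and real inversions. But an 8 kb mate pair comfortably spans a typical insertion sequence of 1 to 2 kb, and the optical map independently checks the scaffold's order and orientation. Those decisions are made in step 1, and polishing the ends in step 3 would not revise them.

On a chromosome of roughly 3 Mb, the markers average one every 3 kb or so. Inversions containing no marker will be invisible, and GRIMM will give the minimum number needed to explain the order it sees. Perfect junctions would leave both of those properties as they are.

I am confident that the simplest join is sufficient. I would concatenate the contigs in their confirmed order and orientation, leaving the ends untrimmed and placing a fixed spacer, say 100 Ns, at each join in the working record. Then I would run the comparison, without spending time merging overlaps or reconstructing the junctions.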